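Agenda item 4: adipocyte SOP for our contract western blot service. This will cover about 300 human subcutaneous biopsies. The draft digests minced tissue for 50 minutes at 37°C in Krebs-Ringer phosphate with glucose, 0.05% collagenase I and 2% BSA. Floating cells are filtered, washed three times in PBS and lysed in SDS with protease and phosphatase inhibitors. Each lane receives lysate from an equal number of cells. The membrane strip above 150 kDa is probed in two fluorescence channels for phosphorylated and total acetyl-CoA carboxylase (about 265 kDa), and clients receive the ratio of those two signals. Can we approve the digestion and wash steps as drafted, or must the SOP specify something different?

What we are trusting most is that three PBS washes leave a clean cell preparation. Floating adipocytes trap medium and contain little protein for their volume, so carryover from 2% BSA could make up a substantial share of the lysate. That could inflate a protein assay, cause uneven loading and distort bands near 66 kDa without anything looking wrong at the bench.

It has little route into our reported number, though. We load by cell count, so albumin cannot mislead us about how much sample to add. We probe only above 150 kDa, and our target runs at 265 kDa, far from the albumin band. Both signals also come from the same band in the same lane, so moderate loading and transfer differences largely cancel. Removing BSA from the digest would sacrifice fatty acid buffering, while extra washes would break more of the large, fragile cells.

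The more relevant worry is that handling shifts phosphorylation, because acetyl-CoA carboxylase responds to AMPK during energy stress. However, the digestion is mild, fixed in length and supplied with glucose and albumin, and ordinary flotation washes are brief. Any isolation can move cells away from their state in the biopsy, but nothing here suggests that a different recipe would move them less. Residual collagenase-associated proteases could attack such a large protein after lysis, but they face three washes followed by SDS and inhibitors, and phosphatases are stopped at the same point.

We can approve the digestion and wash steps as drafted. I am fairly confident that they suit this phosphorylated-to-total ratio in isolated adipocytes.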